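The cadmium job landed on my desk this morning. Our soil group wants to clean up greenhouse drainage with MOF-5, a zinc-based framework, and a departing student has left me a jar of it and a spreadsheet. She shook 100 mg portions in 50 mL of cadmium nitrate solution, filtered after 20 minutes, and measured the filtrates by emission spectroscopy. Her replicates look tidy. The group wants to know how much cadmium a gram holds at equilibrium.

I am tempted to call her number conservative, on the grounds that longer contact could only add cadmium. But MOF-5 is sensitive to water, and a solid that restructures can let go of metal it caught early. Tidy replicates would only mean that the process is repeatable, and extra powder would not exclude it. What I need above all is the level at which uptake finally settles.

First, I will set up three tubes for each time: 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, plus 6 and 24 hours. Each gets filtered as soon as its time is up.

Second, I will work out q = (C₀ − Cₜ)V/m, with C₀ and Cₜ as the initial and sampled concentrations, V as 0.050 L and m as the original 0.100 g. Complete removal would give C₀V/m, which is merely an upper limit.

Third, I will look at concentration against time before fitting anything. If cadmium dips and then climbs by more than the tubes differ, it is being released.

Fourth, I will accept an equilibrium value only when several late points in a row match within error. Any earlier maximum goes down as transient uptake, and her figure keeps its 20-minute label.

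Fifth, if uptake drops, I cannot trust the rate constant k or equilibrium uptake qₑ from the pseudo-second-order equation, t/q = 1/(kqₑ²) + t/qₑ. It only describes rising curves, so I will watch for bending in t/q against t.

Sixth, I will run diffraction on unused and recovered powder, and weigh and digest the latter to account for both cadmium and zinc. A changed phase means my plateau describes the conversion product.

How much could this matter? With copper on ZIF-8, the loss can be roughly a fifth to a quarter, though the evidence across labs is mixed. My system could lose more or nothing, so I have to measure it. I will also match contact time and metal-to-sorbent ratio before quoting anyone else's capacity.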